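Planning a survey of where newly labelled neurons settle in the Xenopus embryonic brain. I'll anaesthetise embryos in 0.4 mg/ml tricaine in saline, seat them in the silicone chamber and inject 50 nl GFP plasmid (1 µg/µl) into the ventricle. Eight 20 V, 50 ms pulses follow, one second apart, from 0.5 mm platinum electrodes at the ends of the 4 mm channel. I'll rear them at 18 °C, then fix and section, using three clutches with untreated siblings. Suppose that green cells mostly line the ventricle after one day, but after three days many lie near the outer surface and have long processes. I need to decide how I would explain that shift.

If your explanation proved wrong despite healthy untreated siblings, I would look first at the pulses, which those siblings never receive. Injury could kill cells beside the ventricle or distort the wall, displacing the survivors. However, 20 V across 4 mm is nominally 50 V/cm, a modest field for embryonic electroporation, and electrodes at the channel ends keep local heating and electrolysis away from the brain. Producing your pattern would take substantial tissue disruption, visible in sections as debris, a broken ventricular lining or marked asymmetry. Some cell death is possible, but it would hardly explain many outer cells with long processes.

The other thing the siblings cannot reveal is a change in which cells are visible. Dividing progenitors dilute the plasmid, whereas cells that stop dividing retain it. That probably exaggerates the loss of ventricular label, but cannot itself put green cell bodies near the surface. Those cells would have needed to be labelled there originally and remain dark on day one, which is unlikely with DNA delivered into the ventricle. Do score cell bodies, since radial progenitors also send long processes to the surface.

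I would explain the shift as normal neurogenesis. The plasmid entered progenitors lining the ventricle, and over the following days they or their daughters left the cell cycle, moved outward into the mantle layer and extended axons and dendrites. Two further days at 18 °C is reasonable for crossing such a thin wall. The movement is inferred from fixed time points, and staining for a neuronal marker such as HuC/D would confirm the outer cells' identity.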